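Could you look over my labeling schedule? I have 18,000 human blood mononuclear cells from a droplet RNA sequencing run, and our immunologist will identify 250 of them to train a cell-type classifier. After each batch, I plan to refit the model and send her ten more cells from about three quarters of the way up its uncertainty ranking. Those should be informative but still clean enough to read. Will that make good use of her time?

Send her the top of the ranking instead. On doublet-filtered data, picking around the 75th percentile tends to train a worse classifier than picking at random, possibly because it loses both the hardest cells and broad coverage.

Deal with cleanliness by removing doublets first. Then score each unlabeled cell by entropy, H = −Σ p log₂ p, using its predicted type probabilities. Have her label the ten highest, refit, and continue to 250. If a selected cell looks like an artifact, she should reject that cell alone and take the next highest.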